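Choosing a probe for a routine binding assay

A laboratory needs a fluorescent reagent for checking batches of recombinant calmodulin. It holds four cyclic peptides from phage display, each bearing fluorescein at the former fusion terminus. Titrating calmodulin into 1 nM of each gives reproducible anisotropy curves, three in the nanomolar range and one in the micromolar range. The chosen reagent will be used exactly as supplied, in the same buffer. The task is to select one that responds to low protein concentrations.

First identify the molecule that the decision concerns. When a conjugate stands in for an unlabelled peptide, a weak curve is inconclusive, because dye can impair binding even at an end that tolerated phage. Here the conjugate is itself the finished reagent. Any effect of fluorescein will be equally present in use, so the existing titrations answer the question directly.

Fit each curve as A = A₀ + (A₁ − A₀)f, where A₀ and A₁ are the free and bound anisotropies, provided that brightness does not change on binding. The bound fraction is f = [S − √(S² − 4RL)]/(2L), with R the total calmodulin, L the total probe and S = R + L + Kd. This form allows for protein taken up by the probe, which a simple hyperbola ignores.

Choose a probe with a low Kd and a signal change comfortably above the noise. Set the micromolar conjugate aside. Its parent peptide might bind better, but that has no bearing on which of these four reagents works best, and no further synthesis is required.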